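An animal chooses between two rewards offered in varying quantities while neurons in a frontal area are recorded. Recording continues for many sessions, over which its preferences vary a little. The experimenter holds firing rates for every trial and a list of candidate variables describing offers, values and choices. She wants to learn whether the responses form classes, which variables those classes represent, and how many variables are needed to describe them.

Question 1. How should she match responses to variables?

She averages task-related responses by trial type and pools sessions with identical trial types and similar relative values, splitting bimodal groups and dropping outliers. She centres responses and candidates, scales them to unit length, and inspects the candidates' dot products, which are their correlations. If either sign of encoding is possible, she adds mirrored responses.

Spherical k-means at even and odd cluster counts gives partitions U. Matching requires real categories, so she compares the clustering with category-free simulations. For every candidate subset, assigning responses to the nearest signed variable by cosine similarity gives V. Adjusted mutual information is

AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]),

with MI denoting mutual information, E[MI] its chance value and H entropy. She averages over pools, weighted by size, examines the full grid and jackknifes it. She decides in advance whether to exclude two-cluster solutions, which may reflect mirroring alone.

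Question 2. Why should she not read the number of variables from the maximum?

The maximum tends to be conservative, probably for three reasons. Correlated variables have close centres that clustering merges. Preferences that vary between sessions broaden the clusters. The chance correction also penalises additional variables, including real ones. In data like hers, something like half could go uncounted, although the evidence is too sparse for a general factor. Tight, well-separated clusters would lessen the concern.

Question 3. How should she reach her conclusion?

She settles the count independently, through prior evidence or regression, adding variables until the next explains less than another 5% of responses. AMI then identifies the best set of that size. She also reports the winners at all other sizes and the variables that recur across pools. Finally, she simulates known variables with her own correlations, noise and session variability to learn how many the procedure recovers.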